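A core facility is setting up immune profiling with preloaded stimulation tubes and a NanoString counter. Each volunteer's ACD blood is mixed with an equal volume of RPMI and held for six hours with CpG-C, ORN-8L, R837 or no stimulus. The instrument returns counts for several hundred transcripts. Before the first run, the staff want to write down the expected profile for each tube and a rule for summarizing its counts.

Start from what produces a count. An agonist must pass through the surrounding fluid, enter a cell and reach its endosomal receptor. Signaling can then activate inflammatory genes through NF-κB. Interferon-stimulated genes largely depend on two further events: some cells must secrete interferon, and others must respond. The receptor's identity describes only one link, so predictions from it alone, or from isolated mononuclear cells (PBMCs), can name the wrong dominant program. Changing the counting instrument alters none of this.

1. Because the chain begins with a molecule in a fluid, sort the ligands by chemistry and use precedents with matching matrix, anticoagulant and duration. CpG-C and ORN-8L are oligonucleotides, whereas R837 and R848 are small molecules.

2. For these tubes, enter "IL-1/NF-κB dominant, interferon weak or absent" for both oligonucleotides. This expectation is empirical, and interference by plasma is only a possible explanation.

3. Assign the interferon readout to R837, or to R848, which also causes inflammation. A TLR9 interferon readout needs PBMCs or prior demonstration in blood.

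4. Since secretion and response can fail separately, add an R848 tube for the former and an IFN-α tube for the latter.

5. Since the programs can diverge, summarize them separately. Divide each normalized count by its value in the volunteer's unstimulated tube, then calculate 100 × (genes with a ratio of at least 2)/(genes in the set). Use IL1B, IL1A, IL6, TNF, CCL3 and NFKBIA for inflammation, and IFIT1, ISG15, MX1 and RSAD2 for interferon.

6. Because support is limited and findings vary among laboratories, verify the profiles with oligonucleotide dose series in donor-matched blood and PBMCs. Interferon confined to PBMCs, with working blood controls, implicates the matrix. B-cell activation by flow cytometry can show that CpG-C remains active in blood.

7. Finally, exclude endotoxin, which produces similar inflammatory counts. Even with clean reagents, those counts do not prove that the intended receptor was responsible.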